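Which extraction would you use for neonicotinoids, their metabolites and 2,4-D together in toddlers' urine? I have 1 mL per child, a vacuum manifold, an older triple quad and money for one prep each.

I'd use polymeric reversed-phase SPE, such as Oasis HLB (60 mg, 3 mL), on acidified urine. It retains both the neonicotinoids and 2,4-D in one prep.

- Add labelled standards to 0.5 mL urine, keeping the rest in reserve. Incubate overnight at 37 °C with glucuronidase/sulfatase in pH 5 acetate to release conjugated metabolites.
- Acidify to about pH 3 with formic acid. Condition with 2 mL each of methanol and acidified water, then load at about 1 mL/min.
- Wash with 1 mL of 5% methanol in 0.1% formic acid, since stronger washes lose polar metabolites.
- Dry for five minutes, elute with 3 mL methanol, evaporate at 40 °C and reconstitute in 100 µL of 10% methanol.

If polarity switching is slow, inject twice, using positive mode for most neonicotinoids and negative for 2,4-D. Prioritise labelled 2,4-D and N-desmethyl-acetamiprid, as both are commonly detected.

The likeliest losses are polar compounds such as dinotefuran and basic ones such as desnitro-imidacloprid. If those are central, try a water-only wash and a larger sorbent bed. Acidified acetonitrile salting-out is a cheaper alternative, though dirtier. Skip PSA cleanup, which removes 2,4-D.

Before using the children's samples, spike pooled adult urine before and after extraction to check recovery and suppression. Repeat this if you change sorbent or eluent, since a similar polymer can lose most of a polar metabolite such as 5-hydroxy-imidacloprid while other compounds recover fully.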